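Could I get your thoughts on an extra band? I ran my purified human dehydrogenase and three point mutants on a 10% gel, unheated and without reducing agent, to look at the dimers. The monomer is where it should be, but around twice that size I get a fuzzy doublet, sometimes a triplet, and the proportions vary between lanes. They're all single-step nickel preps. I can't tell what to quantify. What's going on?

My best bet is that those bands are disulfide-linked dimers, formed during storage or after SDS exposed buried cysteines. Different cysteine pairings migrate differently, giving a doublet or triplet that varies between samples. Assuming this is an SDS gel, I wouldn't quantify any of them as the native dimer, because SDS separates most noncovalent oligomers.

There are three causes worth considering, in this order:

- Stray disulfides are favored by unreduced samples and traces of nickel. Keep 0.5 to 1 mM TCEP in the stocks, and add 1 mM EDTA after elution unless your enzyme needs a metal.
- Incomplete unfolding without heat leaves species with different shapes and amounts of bound SDS. Heating should remove these.
- Host proteins often survive a single nickel step, though they usually give sharper bands. A 30 to 40 mM imidazole wash followed by size exclusion generally clears them.

One gel should distinguish these. Run about 2 µg of wild type and your worst mutant, each unheated and heated at 95 °C for five minutes, with and without 100 mM DTT. Add a nonreduced sample treated with 20 mM N-ethylmaleimide for 15 minutes before SDS. Leave an empty lane between reduced and nonreduced samples, since reductant diffuses sideways.

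Bands that vanish with DTT are disulfide-linked, and if N-ethylmaleimide also prevents them, they formed in the sample buffer. Loss with heat alone points to incomplete unfolding or SDS-resistant association. Anything surviving both is probably a contaminant, which an anti-His blot can check.

If your enzyme is G6PD, also try unheated, nonreduced samples in SDS-free loading buffer, and quantify each dimer band as a fraction of its lane. Wild type mostly dissociates, so excess slow dimer can flag a defective form with impaired structural NADP+ binding. This may not hold everywhere, so check it against activity and size exclusion.

To compare dimerization, run all four proteins on an analytical Superdex 200 column at the same concentration, say 100 µL at 0.5 mg/mL, in buffer with 150 mM NaCl and TCEP. Compare elution volumes, and peak areas if the species resolve. Repeat at a tenfold dilution, since a weakened interface may only show at lower concentration. Mass photometry is better if protein is scarce, and blue native PAGE is a reasonable option using your gel tanks.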